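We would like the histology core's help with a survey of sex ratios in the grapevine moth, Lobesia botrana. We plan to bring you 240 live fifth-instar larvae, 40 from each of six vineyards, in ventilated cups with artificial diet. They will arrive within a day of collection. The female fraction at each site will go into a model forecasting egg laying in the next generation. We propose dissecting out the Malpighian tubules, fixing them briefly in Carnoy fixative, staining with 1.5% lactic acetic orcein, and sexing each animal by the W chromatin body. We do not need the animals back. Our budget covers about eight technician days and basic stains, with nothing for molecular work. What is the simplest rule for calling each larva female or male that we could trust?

The obvious rule is that a W body means female and its absence means male, so let's see what we would be assuming. Female moths are generally WZ, and polyploid tubule nuclei often display the W well. However, its visibility can vary among species and populations, and a poor preparation also looks negative. We would risk turning staining failures into males and underestimating egg laying.

Could we get positive evidence for both sexes? We are already opening every larva, and by the fifth instar the gonads are distinct. Male tortricids have paired, rounded or kidney-shaped testes, often pigmented, lying dorsally around the fifth abdominal segment. The ovaries are much smaller, paler and narrower. We could therefore have the answer before fixing anything.

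What might spoil that? Tiny gonads in young larvae or decay after collection would, but ours will be fresh, live fifth instars. Looking through the skin would be quicker, though dark cuticle or gut contents could hide the testes, and we have no need to keep the animals alive. Parasitism might shrink the gonads in some field larvae, so we should not treat a failure to find testes as proof of a female.

Can we afford the dissections? Allowing ten minutes each, we need 240 × 10 = 2,400 minutes, or 2,400 ÷ 480 = 5 working days. Staining and scoring every animal as well could strain our eight days.

So let's dissect in saline and call a larva male when we see testes and female when we see ovaries. As a check, we should stain tubules from the first ten of each sex to see whether the W body agrees. We should also record unclear animals as unresolved, by vineyard, rather than assign them by default. We can be fairly confident that nearly all will be sexed correctly from the gonads alone, with small ovaries the likeliest difficulty.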